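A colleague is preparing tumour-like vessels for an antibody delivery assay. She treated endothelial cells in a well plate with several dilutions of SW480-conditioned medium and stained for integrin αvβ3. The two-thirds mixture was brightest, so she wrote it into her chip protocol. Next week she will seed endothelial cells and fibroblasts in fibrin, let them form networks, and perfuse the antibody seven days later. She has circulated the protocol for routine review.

The dose was selected in wells, where cells never have to maintain an open vessel. Integrin staining can keep rising at doses that ruin a network. With half or more conditioned medium, continued sprouting and widening make perfusion unreliable, and at two-thirds the culture may pull off the chamber walls. She should start at one-third and let perfusion in the chip decide.

I recommend these revisions.

1. Grow about one million tumour cells in 20 mL for five days, then remove debris from the medium.
2. Feed all chips complete endothelial medium for the first 24 hours. Then leave out supplemental VEGF and FGF, since this is the schedule on which one-third is known to work.
3. Begin conditioning at 48 hours. Each 3 mL should contain 1 mL conditioned medium and 2 mL fresh medium with the other supplements at 1.5 times their usual concentration.
4. Reset the reservoirs daily to a height difference of about 10 mm, reversing direction and aiming for interstitial flow of a few micrometres per second. Change millilitre volumes every 48 hours. Much smaller ones may need daily changes.
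5. At about 168 hours, verify that 70 kDa dextran crosses the network before introducing antibody.

She should expect twisting, bulbous vessels roughly half again as wide as controls. Some fragmentation near day five is normal, but gel detachment or failed dextran passage calls for a lower dose.

Support for this limit is qualitative and confined to one colorectal line, so her first run should test fractions around and below one-third. Matched cell-free medium will reveal effects of carried-over serum and base medium. She should also run withdrawal beside continued supplementation, each with and without conditioning, especially if her controls perfuse poorly. Unconditioned networks perfuse with the factors retained in some laboratories, and day-seven flow and shape will show which schedule suits hers.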